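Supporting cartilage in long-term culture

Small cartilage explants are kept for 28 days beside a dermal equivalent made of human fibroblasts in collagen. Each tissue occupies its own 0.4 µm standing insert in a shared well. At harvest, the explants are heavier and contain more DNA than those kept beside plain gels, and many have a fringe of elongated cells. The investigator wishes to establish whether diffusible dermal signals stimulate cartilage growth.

Such gains can arise because the cartilage grows, because dermal cells settle on it, or both. Fibroblasts can turn up in an adjacent insert by about the third week and wrap its contents in matrix. Their route is unknown, although the common floor offers a surface to crawl along. Neither the pore rating nor a viable explant proves separation, and a balance weighs both populations together.

The deciding question is therefore whose cells form the fringe. Build the answer into the design by pairing human fibroblasts with, for example, bovine cartilage. A sex difference, genotype difference or stable fluorescent label also serves. Tracking dyes become too dilute, while elongated shape and collagen I can belong to either population.

Next, set up dermal equivalents beside empty inserts as well as the plain gel controls. A colonized blank proves that cells travel. An empty one is inconclusive, because cartilage might attract them.

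Examine the floor, insert walls and cartilage every week, recording whether growth or arrival comes first. Where membranes obscure the view, fix spare wells near days 14 and 21.

On the final day, photograph the cartilage undisturbed and unrinsed, then apply a nuclear stain to the floor and both sides of the membranes. Most importantly, assay the cartilage with its fringe for the source marker, against dermal tissue and unexposed cartilage. Only then interpret weight and DNA.

State what proportion of wells showed crossover, and give the effect including and excluding them. Hanging inserts, or new plates at each feeding, may help but must be checked in turn.

Finally, try filtered conditioned medium. Success supports a diffusible signal, whereas failure leaves labile factors and reciprocal signaling open.

These precautions are reasoned rather than validated. Crossover has not been confirmed by lineage tracing and findings differ among laboratories, so test your own system. Until then, conclude only that co-culture increased the measurements and that contact remains possible.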